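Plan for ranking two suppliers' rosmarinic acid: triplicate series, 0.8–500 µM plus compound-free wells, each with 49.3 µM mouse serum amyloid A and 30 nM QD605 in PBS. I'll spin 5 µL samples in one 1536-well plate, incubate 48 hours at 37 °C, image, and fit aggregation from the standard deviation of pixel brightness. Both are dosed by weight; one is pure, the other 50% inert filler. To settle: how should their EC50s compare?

Follow a rosmarinic acid molecule through your plate. It dissolves, meets serum amyloid A and a few quantum dots, and then sits for two days in warm, aerated PBS. Its catechol groups can oxidise in that time, so some of the inhibition may come from its products. However, a molecule from either bottle has the same history at the same true concentration. Oxidation could shift both EC50s, but changing their ratio would take something like a metal contaminant or an antioxidant in one powder, and your filler is inert.

The molecule may also meet a dot and quench it, or hinder its binding to aggregates. Either would flatten the image and lower the pixel standard deviation, mimicking inhibition. That is plausible towards 500 µM, where the compound vastly outnumbers the dots, and it would matter if you were claiming an absolute potency against aggregation. It too follows the true concentration, though, so even strong interference would preserve the spacing between the curves. A dots-plus-compound series would reveal quenching, but the ranking doesn't depend on it.

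Meanwhile, the molecule's 5 µL of water can evaporate. An open well would dry out over 48 hours at 37 °C, and uneven partial loss could favour one supplier by plate position. With a good seal, a humid incubator and the two series interleaved away from the edges, this should be far smaller than a twofold difference.

Expect the material with 50% filler to give an EC50 about twice that of the pure material, in nominal concentration calculated from weight. The curves should have the same shape, separated by about 0.3 log units, and should coincide once corrected for content. The pure supplier will rank as more potent. The diluted series reaches only 250 µM of real compound, so if it stops short of its plateau, fit the two with shared plateaus.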